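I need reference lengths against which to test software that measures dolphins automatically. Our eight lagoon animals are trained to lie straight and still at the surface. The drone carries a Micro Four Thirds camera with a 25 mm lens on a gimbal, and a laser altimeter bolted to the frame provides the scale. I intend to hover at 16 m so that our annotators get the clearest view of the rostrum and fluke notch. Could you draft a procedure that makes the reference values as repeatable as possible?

Move the hover up to about 45 m. With your equipment and dolphins holding that posture, lengths taken from 16 m scatter by around 2–3%, against about 1% from 40–50 m. On a 2.5 m animal, that is 5–7.5 cm against about 2.5 cm. The close pictures will look better, but their noisier lengths would make small faults in the software harder to detect. You give up little or no average accuracy by climbing, and some rigs also shed an underestimate of a few percent.

1. Calibrate the lens at the settings you will use, so that you can correct distortion and use its true focal length.
2. Synchronise the camera and laser clocks, and note any vertical offset between the two instruments.
3. Hover at 45 m with the camera pointing straight down and the dolphin centred. Make several separate hovers per animal, and keep frames in which the body is straight and both ends are visible.
4. Your laser leans with the aircraft, so convert each reading to vertical height: height = range × cos(pitch) × cos(roll). Then apply the offset.
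5. Inspect the height log for spurious values. You can smooth them out, but keep the raw log, as the smoothed one might make the heights look more certain than they are.
6. Mark the rostrum tip and fluke notch. Length in metres is pixels spanned × pixel width in millimetres × height in metres ÷ focal length in millimetres.
7. Report each dolphin's mean length with the standard deviation between hovers, so that any disagreement with the software can be judged against the spread in the reference.

Of all these choices, the one to change in your plan is the height. Collect the whole reference set from 45 m.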